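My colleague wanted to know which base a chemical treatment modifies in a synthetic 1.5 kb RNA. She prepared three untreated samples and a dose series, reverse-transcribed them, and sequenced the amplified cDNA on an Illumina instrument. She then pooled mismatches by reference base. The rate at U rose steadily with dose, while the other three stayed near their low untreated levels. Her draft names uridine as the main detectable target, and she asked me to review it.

Most people would begin by comparing pooled mismatch rates across the four bases, as she did, and here that is appropriate.

A rise at U deserves suspicion when RNA passes directly through R9.4.1 nanopores and is called with Guppy. In that system U is already the weakest call, and it can collect most of the added errors even when cytidine bears the modification. Her reads, however, came from cDNA on an Illumina instrument. No pore sensed the modified RNA. The treatment-dependent substitutions arise during reverse transcription, typically opposite the altered nucleotide, so grouping them by reference base addresses her question.

She should finish in the usual way. After filtering poor base calls and trimming primers, she should divide mismatches by matches plus mismatches for each reference base, subtract the untreated rate, and plot the differences against dose. Showing the variation among untreated samples will let readers judge the size of the rise.

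I would keep her conclusion, including the word "detectable," since modifications that the enzyme copies correctly leave no mismatch.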